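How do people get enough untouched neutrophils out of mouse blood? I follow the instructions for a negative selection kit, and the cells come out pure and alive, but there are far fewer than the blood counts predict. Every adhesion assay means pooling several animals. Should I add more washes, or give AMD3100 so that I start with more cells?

Neither tackles a common cause of the shortfall, which is platelets riding on the neutrophils. The kit probably throws these pairs away. Washes remove only loose platelets, while AMD3100 changes which neutrophils you sample and leaves the loss unaddressed.

Make the donors platelet-deficient first. Once your animal protocol permits it, a usual starting point is intravenous anti-GPIbα at about 2 µg/g, between several hours and a day before a terminal bleed into anticoagulant. Look for a fall of over 90% in CD41-counted platelets. Treated mice bleed readily, and human FcγRIIA strains need close watching for shock or thrombosis.

You might get twice as many cells or more, though supporting data are sparse. Test it against isotype-treated donors, dividing purified neutrophils by the number in the starting blood. Switch if that fraction improves and purity, viability, CD62L, CD11b and adhesion remain acceptable.

Don't bother if few Ly6G-positive cells stain for CD41 to begin with. It is also unsuitable when you want native aggregates or platelets from the same mouse.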